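Mitochondrial enrichment is meant to make scarce mitochondrial signals easier to see. In flies without parkin, it instead conceals most of the buildup of a damage marker. The swollen, broken organelles bearing that marker probably sediment differently from healthy ones and get thrown out.

Droplet fusion is meant to build large lipid vesicles from small ones. Some lipids are retained poorly, possibly escaping into the surrounding oil, and the product ends up more negatively charged than intended. In each procedure, unequal recovery appears to change the sample's makeup.

**Exercise**

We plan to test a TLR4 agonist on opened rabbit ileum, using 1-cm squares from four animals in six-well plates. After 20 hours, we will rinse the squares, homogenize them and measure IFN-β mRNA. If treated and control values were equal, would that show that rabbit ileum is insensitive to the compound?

**Solution**

Rinsed squares retain only firmly attached cells. Loose villi would be lost like the damaged mitochondria or poorly retained lipids, shifting the RNA toward that of the deeper wall. If villi are the responders, induction would read low, so equal values would not establish insensitivity.

In mouse ileum cultured overnight with poly-γ-glutamic acid, shed villi can be the only fraction with detectable induction. For another species or stimulus, this is a suspicion to test. Save the medium and rinses, and try spinning them at 500 × g for five minutes at 4 °C. Examine a portion of the pellet for villi, lyse the rest promptly, and determine fold changes separately for pellet and square. Match treated and control squares within each rabbit for Peyer's patches, because mouse villi from patch-bearing tissue can give larger responses.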